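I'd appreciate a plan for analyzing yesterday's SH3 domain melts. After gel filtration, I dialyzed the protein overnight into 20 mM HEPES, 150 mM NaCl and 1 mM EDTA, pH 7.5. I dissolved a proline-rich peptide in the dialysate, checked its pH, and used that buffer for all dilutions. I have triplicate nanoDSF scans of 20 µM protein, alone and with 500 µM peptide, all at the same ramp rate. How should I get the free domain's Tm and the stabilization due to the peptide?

The standard analysis will serve you well. A baseline can mislead when a protein carries stray metal from purification, or receives it from a ligand stock, because metal bound to the folded state raises Tm. In a buffer without a chelator, that possibility calls for comparing untreated samples with Chelex-treated protein, buffer and ligand.

Your samples, however, were dialyzed and melted in 1 mM EDTA at pH 7.5, which keeps exchangeable zinc and similar ions off the protein surface. Even a 0.1 mol% impurity in your peptide would supply only 0.5 µM metal, far below the EDTA concentration. You have no need for resin treatment.

First, check that each scan shows a single transition, and locate Tm from the first derivative in the same way for every capillary. Next, calculate the mean and standard deviation for each condition. Finally, calculate Tm(with peptide) − Tm(alone) and judge it against the replicate scatter. Report the protein-only mean as your baseline, along with the full buffer composition, both concentrations and the ramp rate.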